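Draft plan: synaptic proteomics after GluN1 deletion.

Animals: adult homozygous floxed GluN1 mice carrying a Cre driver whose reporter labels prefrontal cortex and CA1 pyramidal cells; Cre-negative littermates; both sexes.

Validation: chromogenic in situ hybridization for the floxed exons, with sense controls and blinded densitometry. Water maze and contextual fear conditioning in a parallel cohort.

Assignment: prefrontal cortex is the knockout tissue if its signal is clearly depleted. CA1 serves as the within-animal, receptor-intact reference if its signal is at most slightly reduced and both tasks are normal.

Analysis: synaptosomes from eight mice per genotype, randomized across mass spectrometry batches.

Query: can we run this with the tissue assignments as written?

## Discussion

Littermate controls and randomized batches cover the obvious analytical risks, and probing the floxed exons avoids mistaking a residual truncated transcript for intact message. Clear depletion in prefrontal cortex would be persuasive, since the assay is more likely to understate a loss than invent one. The harder claim is that CA1 is intact when the reporter says Cre has been active there.

Reporters can recombine more readily than the target allele, so CA1 might really be spared. But would your tests reveal it if it weren't? Chromogenic in situ signal is enzymatically amplified and can saturate, particularly for an abundant transcript in a densely packed pyramidal layer. A substantial loss, including complete deletion in a fraction of cells, could look like a slight reduction there while showing clearly in the more dispersed cortex. Sense controls establish background and blinding prevents bias, but neither makes the signal proportional to transcript, much less to synaptic receptor.

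Normal behaviour doesn't close that gap. These tasks can detect some severe hippocampal deficits, but remaining cells and other circuits can support performance despite considerable loss of CA1 NMDA receptors. Both criteria could therefore pass in a partly deleted CA1. Using it as the reference would then subtract out shared effects of deletion, or make differences in its extent look like regional biology.

I would keep the prefrontal assignment but not the CA1 assignment as written. I'm confident the criteria are insufficient, although whether CA1 is actually depleted remains open. Before committing the proteomics, measure GluN1 by immunoblot within its linear range in microdissected CA1 synaptosomes from both genotypes at the study age. If that looks preserved, confirm it with NMDA to AMPA current ratios in reporter-positive CA1 cells against controls. Call CA1 intact only if both hold up. Otherwise, treat it as a second affected region and compare each tissue with the same region in Cre-negative littermates.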